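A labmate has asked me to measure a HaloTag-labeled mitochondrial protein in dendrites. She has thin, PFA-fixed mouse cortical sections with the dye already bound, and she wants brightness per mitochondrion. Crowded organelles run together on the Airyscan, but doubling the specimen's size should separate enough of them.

I'll skip protease and hot SDS, since either could release the protein holding her dye. Light anchoring (0.033 mg/ml acryloyl-X, 1 hour) and a gel of 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide should make softening unnecessary. Once set, it goes straight through three 1-hour washes in pure water. That roughly doubles intact brain without overshooting, while PBS would undershoot. Success varies among labs, so I'll test one section for size, cracks and total signal before committing the others.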